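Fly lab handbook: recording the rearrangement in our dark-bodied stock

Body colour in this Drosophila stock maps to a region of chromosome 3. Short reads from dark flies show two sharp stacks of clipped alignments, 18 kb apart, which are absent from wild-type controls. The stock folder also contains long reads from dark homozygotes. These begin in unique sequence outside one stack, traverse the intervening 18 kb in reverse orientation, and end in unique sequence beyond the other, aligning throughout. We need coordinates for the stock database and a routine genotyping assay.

Treat this as an ordinary inversion and take the two stacks as its breakpoints.

1. Record the spanning reads as the evidence for location. A clipped stack can appear at an intact site when a stock carries sequence absent from the reference and the aligner puts those reads on a matching repeat. Here, single molecules anchored in both unique flanks cover the whole event and leave no sequence unexplained. There is therefore no need to sequence each site again or build an amended reference.

2. Run the usual structural variant caller on the long reads and view the call alongside the short-read alignments. Callers sometimes list the two ends of an inversion separately, so merge these into one record where necessary.

3. Set the exact coordinates from the split short reads, which give accurate bases at each junction. Note any microhomology, because it makes several adjacent coordinates equally valid. Include the reference release so that others can find the same positions.

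4. Compare both breakpoints with the gene annotation. An inversion can interrupt a transcript or separate a gene from a regulatory element, so list neighbouring genes as well as any that are cut.

5. Design one primer pair across an inverted junction and another across the corresponding wild-type position. Keep the products short but distinguishable on a gel, so that both amplify well and heterozygotes are easy to recognise.

6. Try the assay on both homozygotes, a known heterozygote and a water control. This prevents a failed reaction or contamination from being read as a genotype.

7. Score the mapping cross and enter the inversion, primers and genotypes in the database. Describe it as associated with body colour if it cosegregates. Showing that it causes the colour takes a functional test, since nearby variants are inherited along with it.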